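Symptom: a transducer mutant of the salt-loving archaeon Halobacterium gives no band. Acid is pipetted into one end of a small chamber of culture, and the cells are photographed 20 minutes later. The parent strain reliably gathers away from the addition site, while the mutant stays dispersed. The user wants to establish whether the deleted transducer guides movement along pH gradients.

Most people first try complementation and a salt control. Both can pass even if the dose has acidified the whole chamber and the mutant still senses gradients normally.

Instead, release acid steadily from a microinjection needle, starting near 0.4 picoliters per minute into 270 µl, and confirm that bulk pH is unchanged. Film from just before insertion and compare the earliest clearing in parent, single and combined knockouts, since transducers may overlap. Blame a transducer only if its loss impairs that escape. These settings are bacterial, so time the slower-swimming parent first and lengthen the recording as needed.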